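The compound PIR3.5 is meant to show how much cell death the kinase inhibitor IPA-3 causes through side effects. In some leukaemia lines, for unknown reasons, this inactive relative kills more cells than the inhibitor does. Subtracting its toll would erase whatever the inhibitor really achieves.

Mice carrying an undeleted conditional allele also serve as a baseline. With one Atf4 allele, however, the inserted DNA has already silenced the gene, leaving deliberate deletion nothing to remove. Both controls reach the treatment's endpoint by a route of their own.

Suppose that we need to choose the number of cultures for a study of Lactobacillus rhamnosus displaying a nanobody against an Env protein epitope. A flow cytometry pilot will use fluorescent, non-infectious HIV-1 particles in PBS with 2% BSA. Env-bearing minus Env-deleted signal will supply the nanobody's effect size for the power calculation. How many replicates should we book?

That calculation assumes that the subtracted control does nothing extra. If it does, the effect shrinks, and replication only measures the wrong difference more precisely. Env-deleted particles stand where PIR3.5 and the undeleted mice stood, so we could book too many cultures or drop the project.

They can adhere more than Env-bearing particles, probably because their producer-cell glycoproteins bind bacterial lectins. Whereas those other controls may need replacing, ours can be quietened with a competing sugar.

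1. Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to the binding buffer.
2. Pilot both particles, matched by p24, on display and empty-vector cells, with and without sugar.
3. Look for a roughly four- to sixfold drop in Env-deleted binding, with capture preserved.
4. Calculate replicates from the size and culture-to-culture spread of display minus empty-vector signal, using Env-bearing particles with sugar.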